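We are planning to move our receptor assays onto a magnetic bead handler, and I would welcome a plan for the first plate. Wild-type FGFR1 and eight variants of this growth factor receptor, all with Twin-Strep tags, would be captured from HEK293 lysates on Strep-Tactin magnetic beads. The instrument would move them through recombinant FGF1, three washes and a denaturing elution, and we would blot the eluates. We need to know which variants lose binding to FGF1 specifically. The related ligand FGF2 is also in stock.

Use the first plate to learn how much FGF1 the beads carry alone. On streptavidin-agarose, recombinant FGF1 binds strongly to the resin itself. Whether that extends to magnetic Strep-Tactin beads is not established. If it does, your elution will pool bead-bound and receptor-bound ligand, and inactive variants could pass as binders.

Run empty beads and wild-type receptor beads through the exact program, with equal bead amounts and your planned FGF1 dose. Blot both eluates beside known fractions of input. Include beads exposed to lysate lacking tagged receptor, to catch binding to other captured material.

If the controls retain far less FGF1 than receptor beads, keep FGF1. Score each variant as its FGF1 signal minus the empty-bead signal, divided by captured receptor. Lower the dose before declaring any two variants equal.

If the empty beads retain a substantial share, FGF2 will not help, because it cannot report FGF1 binding. The first things to try are different blocking, different washes or another support, repeating the comparison after each change. Load the eight variants once the background is far below the wild-type signal.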